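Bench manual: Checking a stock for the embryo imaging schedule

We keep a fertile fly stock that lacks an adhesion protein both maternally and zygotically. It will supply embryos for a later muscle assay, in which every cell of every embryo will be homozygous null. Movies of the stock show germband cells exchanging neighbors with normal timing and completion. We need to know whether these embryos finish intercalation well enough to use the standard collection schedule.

Normal uniform mutants can mislead when the question is whether a protein influences rearrangement through differences between neighbors. Here the decision concerns only entirely null embryos, which are exactly what was filmed, so mosaics are unnecessary.

1. Confirm that mutants and controls were filmed at the same temperature, because temperature changes timing.
2. Log completion per embryo, since embryos are the independent replicates.
3. Adopt the standard schedule, and note that intercalation finishes normally with the protein absent from all cells. The movies establish that directly.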